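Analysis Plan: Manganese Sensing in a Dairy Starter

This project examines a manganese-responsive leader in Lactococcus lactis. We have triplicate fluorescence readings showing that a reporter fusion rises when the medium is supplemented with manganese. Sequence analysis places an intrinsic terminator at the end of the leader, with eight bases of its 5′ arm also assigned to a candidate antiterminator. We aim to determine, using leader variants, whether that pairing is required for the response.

Variants will carry increasing numbers of reversed terminator pairs, added individually in two series that begin at opposite edges of the overlap. We will not depend on one fully reversed variant. Reversals leave pairing, GC content and the U-tract as they were, yet about four next to the loop can be enough to produce constitutive expression. Evidence for that limit is confined to one terminator, so we will measure ours.

Eligibility will be decided first. Each variant and the parent will have a counterpart stripped of the aptamer and the antiterminator's upstream strand. We will compute its readthrough as (F − B)/(C − B), using counterpart fluorescence F, reporter-free background B, and fluorescence C from a matched fusion lacking a terminator. A variant qualifies if it remains near the parent, relative to replicate variation and the manganese response.

Complete leaders will be measured with and without supplementation. The primary evidence will be the least altered eligible variants that remain low in both media, checked for agreement between series. Bright, ineligible variants will be classed as terminator defects, and bright, eligible ones as possible upstream misfolding. If no eligible variant stays low, we will alter the upstream strand at positions the aptamer tolerates.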